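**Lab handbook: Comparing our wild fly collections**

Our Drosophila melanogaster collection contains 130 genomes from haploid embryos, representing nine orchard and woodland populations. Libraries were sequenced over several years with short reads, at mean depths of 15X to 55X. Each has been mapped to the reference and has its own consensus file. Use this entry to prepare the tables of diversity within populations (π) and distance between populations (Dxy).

Steps 3 and 4 matter most, because the choice of genomes is what controls depth bias.

1. **Clean each genome individually.** Start by requiring mapping quality 20 and consensus quality 30. Mask heterozygous calls and bases within 5 bp of indels, which are unreliable, and long tracts shared with relatives, which depress diversity.

2. **Give every pair its own denominator.** Divide mismatches by jointly called sites, invariant ones included. A gap in a third fly then costs nothing.

3. **Find where distance levels off with depth.** Graph each genome's reference distance and its mean distance to a fixed panel against depth. Use a panel about equally related to all populations, so ancestry cannot imitate depth. Shallow genomes look too reference-like even when almost complete.

4. **Keep genomes above that depth, gaps and all.** By chromosome arm, average within populations for π and between them for Dxy. Do not substitute a rule that sites be called in nearly every fly. Variable sites drop out first, so that rule can flatten the graph by deleting most variation.

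5. **Match depths for populations without two qualifying genomes.** Divide their π by that of equally shallow genomes from one well-sampled population, over the same regions. Both then carry similar bias.

6. **Graph the retained genomes again.** Some slope may persist. If its effect rivals the population differences, multiply by f(standard depth)/f(observed depth), with f the fitted curve.

7. **Audit any call-rate filter.** Raise it in stages while recording polymorphic sites, π, and reference distance. Declining per-site values mean it is preferentially removing variation.

8. **Repeat without admixed tracts and inverted chromosomes.** Either can raise diversity, and inversions can affect a whole arm.

9. **Stress comparisons in your report.** Absolute diversity may still be underestimated, and the cutoff must be derived afresh for other datasets.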